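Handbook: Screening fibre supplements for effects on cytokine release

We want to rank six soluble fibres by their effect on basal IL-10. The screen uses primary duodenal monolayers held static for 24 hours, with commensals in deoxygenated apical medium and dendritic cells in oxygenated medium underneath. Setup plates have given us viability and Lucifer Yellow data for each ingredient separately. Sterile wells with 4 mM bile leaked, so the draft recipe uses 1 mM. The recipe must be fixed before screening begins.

1. Before adopting 1 mM, test 0, 1, 2, 4 and 8 mM bile with and without commensals, keeping dendritic cells and apical hypoxia. Bile and bacteria can each destroy a monolayer yet spare it together.
2. Compare combined wells' viability and permeability with hypoxic wells containing neither. Let single-ingredient wells fail, since requiring their survival can exclude a working recipe.
3. Screen fibres at the dose nearest the fasted 4 mM that matches this reference within replicate variation. Less bile may permit overgrowth, distorting IL-10.
4. Recheck each donor and consortium, because supporting evidence is limited.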